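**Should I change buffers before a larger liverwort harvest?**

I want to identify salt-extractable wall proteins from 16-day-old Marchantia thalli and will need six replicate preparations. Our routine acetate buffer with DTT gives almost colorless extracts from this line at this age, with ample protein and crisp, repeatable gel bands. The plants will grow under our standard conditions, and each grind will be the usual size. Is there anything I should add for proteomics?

**Best answer:** Keep your buffer and make the six preparations as you normally would.

The time to change is when wall extracts turn dark. That happens with tips of five-week-old Marchantia processed at pH 4.6, where extracts become dark brown or nearly black in spite of DTT and stay dark after a 10DG column. Someone in that position should try grinding with 10 mM TCEP, 20 mM DTT and polyvinylpolypyrrolidone, next to a pH-matched control without TCEP, before processing a large harvest.

You describe almost colorless extracts with ample protein and repeatable bands, from the very line and age you will use. Those are the criteria by which any replacement buffer would be judged, and yours already meets them. Sharing a species with a troublesome sample is no reason to spend tissue on reformulation.

Hold harvest age and handling time steady across replicates. Purify the walls, extract with salt and desalt, then do your normal protein assay and gel. Send the six samples on for identification.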